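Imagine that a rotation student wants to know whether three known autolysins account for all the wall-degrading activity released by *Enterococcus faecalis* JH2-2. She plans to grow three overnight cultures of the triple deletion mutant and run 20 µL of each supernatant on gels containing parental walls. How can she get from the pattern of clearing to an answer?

A band forms when an enzyme refolds, attacks the embedded material and removes enough to be seen. A blank can mean failure at any step, so it cannot establish absence. Indeed, this supernatant contains AtlE, which is invisible on parental walls yet clears autoclaved, poorly cross-linked cells.

Each requirement suggests a choice. For visible clearing, a looser network should need fewer cuts, which points to autoclaved JH2-2 Δ*ponA* Δ*pbpF* Δ*pbpZ* cells. That reasoning is plausible but unproven, as preparation and incubation might suffice. Identically treated parental cells therefore belong alongside.

For attack, the wall must suit the enzyme. In suspension, acid stripping assists some hydrolases but prevents digestion by AtlE. Both cell types should thus be offered stripped and unstripped.

For refolding and digestion, the enzyme needs time, so she should allow 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.

The design follows. She should harvest both strains near OD600 0.3, autoclave, strip half with 1 M HCl, wash, and run her samples on equal amounts of all four substrates.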